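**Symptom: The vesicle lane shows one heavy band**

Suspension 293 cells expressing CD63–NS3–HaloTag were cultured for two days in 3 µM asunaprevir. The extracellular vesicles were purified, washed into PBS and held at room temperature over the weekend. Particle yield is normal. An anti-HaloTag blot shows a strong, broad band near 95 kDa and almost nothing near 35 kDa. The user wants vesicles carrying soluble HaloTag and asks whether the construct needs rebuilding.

**Likely cause:** Declaring the construct defective would blame the plasmid for the expected result of inhibited production. Cargo loaded under asunaprevir remains almost wholly anchored, and up to 72 hours at 22 or 37°C brings no appreciable release. Residual drug may contribute, but drug-free vesicles stall too, and the reason is unknown.

**Remedy:** Repeat production with the inhibitor omitted. NS3 seems to cut slowly enough for some intact fusion to reach budding vesicles and release its cargo there.

1. Grow freshly transfected cells in drug-free, serum-free medium at 37°C.
2. Set up two small controls. One receives 3 µM asunaprevir to identify uncut fusion. The other expresses HaloTag alone and should show negligible passive loading.
3. Collect medium after 48 hours. Perform differential centrifugation, iodixanol flotation and a PBS wash, all at 4°C.
4. Analyze immediately or store at −80°C. Regard cleavage as finished at isolation.
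5. Probe cell and vesicle samples for HaloTag. Look for released protein at its own mass plus residual tags, with some fusion about 60 kDa higher.
6. Divide the free signal by the sum of both signals. Record free signal per particle too, since cutting before sorting can produce a good fraction in poorly loaded vesicles.
7. Digest aliquots with proteinase K, with and without detergent. Enclosed cargo disappears only with detergent.

**If release remains poor:** Alter production conditions or the linker. A DnaB mini-intein modified for C-terminal cleavage may give more free cargo, though it cannot be matured afterward either.

**Limits:** Support comes from representative blots of Cre in a single cell line. Before adopting lower drug doses, early withdrawal, long dialysis or faster cassettes, compare them with drug-free production and follow cleavage over time in an aliquot. Delivery needs its own assay and may require an endosomal escape enhancer.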